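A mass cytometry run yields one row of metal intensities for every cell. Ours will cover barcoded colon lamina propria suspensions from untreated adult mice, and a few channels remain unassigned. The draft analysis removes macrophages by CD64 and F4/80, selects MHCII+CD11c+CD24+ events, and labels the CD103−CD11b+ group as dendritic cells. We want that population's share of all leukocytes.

Exclusion removes only cells bearing the excluded marker, whether the label is a metal or a dye. Atypical colonic macrophages lack CD64, F4/80, CD88 and CX3CR1, so your group equals A + B + M: CD14−CD26+ dendritic cells, CD14+CD26+ dendritic cells and CD14+CD26− macrophages.

Removing CD14+ events takes away B + M, around 30%, leaving only A. You need A + B, and CD26 distinguishes B from M. Therefore, assign channels to both CD14 and CD26, plot them together, and divide each mouse's two CD26+ populations, summed, by its total leukocytes.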